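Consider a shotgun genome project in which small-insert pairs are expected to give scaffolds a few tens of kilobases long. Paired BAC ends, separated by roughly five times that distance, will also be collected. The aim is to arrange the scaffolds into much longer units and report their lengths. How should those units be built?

With scaffold length S and insert length L, mates land about L/S places apart. At five places, they leave intervening neighbors unordered. In rice with RePS, such linking can nearly double the span despite dense ends, probably through interleaved chains; elsewhere, test for it. Increasing S reduces the skipping. A close, collinear relative's draft, even fragmented, allows this by lending order, orientation and approximate gaps, never bases. Therefore, unless BAC-only linking gives a normal span with most sequence placed in consistent local order, make those intermediate joins first and apply BAC pairs afterward.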